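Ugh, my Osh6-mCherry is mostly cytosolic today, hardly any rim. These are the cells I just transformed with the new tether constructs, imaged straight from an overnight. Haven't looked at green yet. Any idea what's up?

My first bet is the overnight culture. Osh6 has a sizeable cytosolic pool anyway, and saturated, glucose-starved cells have altered lipids and cytosolic pH, which can weaken the rim. Dilute to an OD600 of about 0.1 to 0.2 in fresh selective medium, grow for four to six hours to about 0.5 to 0.8, and image in medium with glucose.

Before discarding today's slide, look at green. Osh6 is recruited to the cortex by the disordered tail of Ist2, so the constructs could also be responsible. If the rim doesn't return in log phase, consider these in order:

- The construct may lack the Osh6 binding site. In an ist2 deletion background, a tether can make good cortical patches without recruiting Osh6. If green is cortical and red stays diffuse, check that Ist2 residues 704 to 761 are present and spaced away from the transmembrane domain, and restore them if needed.
- The tether may be poorly expressed or misplaced. If green is absent or internal, try two or three more transformants, confirm any required induction, and check the sequence and an anti-GFP blot. Ist2 missing either membrane anchor can be faint or form blobs, apparently because its long tail needs both ends attached. That may not hold for every construct, so compare with full-length, and if it recurs across transformants, redesign with both ends anchored.
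- An overexpressed construct may be competing for Osh6. A soluble fragment carrying the binding site could pull it off endogenous Ist2, in which case the brightest green cells should have the weakest rims. A weaker promoter or CEN plasmid should help.

Grow your usual rim-positive strain and an empty-vector transformant alongside, plus full-length Ist2 if you're in the deletion, and compare mid-cell sections at identical settings. If everything that should have a rim recovers, it was the culture. If only the new constructs fail, it's them, and possibly a real result if green looks as intended. If even the usual strain looks diffuse, check the medium and microscope settings, then restreak from frozen stock.

Image within about ten minutes of mounting, since cells packed under a coverslip soon starve again.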